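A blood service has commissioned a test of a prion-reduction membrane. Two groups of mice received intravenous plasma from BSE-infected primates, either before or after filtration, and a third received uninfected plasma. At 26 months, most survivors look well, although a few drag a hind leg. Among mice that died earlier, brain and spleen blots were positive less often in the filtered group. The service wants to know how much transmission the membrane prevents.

Question 1. Why can the blots not settle this?

Answer: Blood given intravenously can produce PrP deposits detectable only by spinal cord immunohistochemistry, even in well-looking aged mice. It can also cause transmissible illness without detectable abnormal PrP. Brain and spleen blots miss both, perhaps losing half the neurological cases. These forms are relatively commoner with plasma than buffy coat, so a membrane that passes soluble infectivity might alter the disease and seem to prevent it.

Question 2. How should the animals be examined?

Answer: Above all, obtain fixed cord from every mouse in all three groups. Record limb and tail weakness, then remove brain with brainstem, spleen, and whole cord with dorsal roots. Fix half the brain and spleen and freeze the rest. Fix cervical, thoracic and lumbar cord, freezing only short intervening pieces, because lesions can be segmental.

Run proteinase K blots on frozen brain and spleen. Whatever they show, immunostain all fixed tissues, for example with SAF-32, validating pretreatment on positive and aged negative cord. On haematoxylin and eosin sections, score spongiform change and neuronal vacuolation blind by brain region and cord level, taking thresholds from the aged controls.

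Question 3. How do the findings become an estimate?

Answer: Mice with protease-resistant PrP or specific deposits anywhere are infected, with spinal-only and symptom-free cases listed separately. Those with only unexplained signs or above-threshold lesions are suspected. Investigate other causes and, where necessary, bioassay their frozen tissue, since negative PMCA or RT-QuIC cannot clear them. Reserve "no infection detected" for mice without signs, lesions or abnormal PrP. Otherwise negative mice lacking cord histology are indeterminate.

Efficacy is 1 − (attack rate after filtration ÷ attack rate without it). Give it, with confidence intervals, for blot-positive, all infected, and infected plus suspected mice. A decline suggests atypical breakthrough. The supporting evidence is narrow and establishes neither any membrane's performance nor whether people develop these forms.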